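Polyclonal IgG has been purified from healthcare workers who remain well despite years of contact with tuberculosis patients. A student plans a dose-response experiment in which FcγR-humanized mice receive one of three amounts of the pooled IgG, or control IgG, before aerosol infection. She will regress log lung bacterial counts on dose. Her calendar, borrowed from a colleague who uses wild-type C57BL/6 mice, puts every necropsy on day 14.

**Why might her curve look flat even if the IgG protects?**

Humanized controls can have low lung burdens at two weeks, reaching wild-type levels around week four. Every dose may therefore be squeezed into a narrow measurable range.

**How should her calendar change?**

She should repeat each dose on day 10 and collect lungs around day 21. This date is unproven for pooled IgG, so she should check that controls sit well above the detection limit.

**Will anti-human antibodies spoil the longer experiment?**

They probably will not, since they typically emerge after four to five weeks.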